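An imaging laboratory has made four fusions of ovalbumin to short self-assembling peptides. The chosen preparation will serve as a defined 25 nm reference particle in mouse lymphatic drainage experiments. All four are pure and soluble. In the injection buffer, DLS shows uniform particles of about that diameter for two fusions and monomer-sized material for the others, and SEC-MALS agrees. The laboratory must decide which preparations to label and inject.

Select the two that form particles. Apparently monomeric fusions deserve a place when the goal is immunogenicity, because they can improve antibody responses without detectable assembly. This preparation is a size reference, however, so its diameter is the very property required, and no gain in antibody response could qualify a monomer. Collect the particle fractions, label them, and repeat the sizing at the working concentration to confirm that the dye has caused neither disassembly nor aggregation. Proceed with whichever preparation remains most uniform and closest to 25 nm.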